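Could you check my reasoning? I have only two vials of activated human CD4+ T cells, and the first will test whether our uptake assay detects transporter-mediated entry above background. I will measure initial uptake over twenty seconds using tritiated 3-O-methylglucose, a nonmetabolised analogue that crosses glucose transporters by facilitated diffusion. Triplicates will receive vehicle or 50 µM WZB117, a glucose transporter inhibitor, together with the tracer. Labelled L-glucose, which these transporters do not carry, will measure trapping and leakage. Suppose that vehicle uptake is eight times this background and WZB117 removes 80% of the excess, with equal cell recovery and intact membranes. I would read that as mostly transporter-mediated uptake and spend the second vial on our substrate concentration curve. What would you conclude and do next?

The tracer and inhibitor reach the cells together, so the first question is whether WZB117 can act within twenty seconds. An inhibitor that had to accumulate inside might fail, but WZB117 is known to compete at the outward-facing sugar site of GLUT1. More directly, the supposed result shows that it acted in time. Any delay would make 80% an underestimate of the transporter contribution.

Once inside, 3-O-methylglucose remains unphosphorylated, so an effect on hexokinase cannot explain the lower counts. It can escape during washing, but that would chiefly shrink the vehicle signal and would not create an eightfold preference over L-glucose. Medium carried along with the cells, or entry through damaged membranes, would contribute both sugars about equally and is already subtracted. Equal recovery and intact membranes also dispose of cell loss or lysis as the source of the inhibition.

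With background set at one unit, vehicle uptake is eight and the excess is seven. WZB117 removes 5.6 units, leaving 1.4 above background. Thus 70% of all counts, and 80% of the corrected signal, are inhibitor-sensitive. The remainder needs no separate route, since competitive inhibition is often incomplete. Imperfect selectivity among glucose transporters would matter for a claim about GLUT1 alone, but no such claim is being made.

The remaining possibility is that some tracer is already flowing back out by twenty seconds. A single time point cannot exclude this, but approaching equilibrium would compress the gap between vehicle and inhibitor, so it cannot have manufactured the result. Twenty seconds is a reasonable initial-uptake window for lymphocytes, and nothing stated argues against it. Likewise, triplicates from one vial say nothing about donor variation, but the question was only whether the assay detects transport.

Selectivity over L-glucose and sensitivity to the inhibitor independently support the same reading, and confidence in it is high. Uptake is mostly transporter-mediated and comfortably above background. The second vial should go to the substrate concentration curve as planned.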